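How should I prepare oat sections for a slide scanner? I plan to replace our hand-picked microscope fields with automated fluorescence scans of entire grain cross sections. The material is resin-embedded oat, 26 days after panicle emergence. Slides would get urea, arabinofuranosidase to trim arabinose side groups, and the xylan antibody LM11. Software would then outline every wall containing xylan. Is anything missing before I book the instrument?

**Best answer:** Your outlines would skip three to four cell layers under the aleurone, the outermost endosperm layer. In resin sections of oat this age, they remain almost unlabeled by LM11 after arabinofuranosidase but label strongly after NaOH. Other ages or cereals would need their own pretreatment comparison.

After urea and washing, apply 0.05 M NaOH for 90 minutes at room temperature, rinse to neutrality, block and label. Give one extra NaOH-treated, rinsed section xylanase (1 mg/mL, one hour) before blocking. If that erases the signal, scan the NaOH-treated batch.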